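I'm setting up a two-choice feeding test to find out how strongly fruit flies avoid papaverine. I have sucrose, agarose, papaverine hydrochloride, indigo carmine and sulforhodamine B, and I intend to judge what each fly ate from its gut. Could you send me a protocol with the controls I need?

Make both foods with 200 mM sucrose and 0.75% agarose. Add 2 mM papaverine hydrochloride and 0.5 mg/mL sulforhodamine B to one, and 0.25 mg/mL indigo carmine to the other. Feed for two hours in darkness at 25°C, then freeze and dissect.

Leave out the usual exchange of dyes. Papaverine food seems to weaken the visible blue with time, so meals of blue papaverine food could go unrecorded. Since any liking for a dye will now be folded into your result, estimate it on extra plates offering plain sucrose in both colors.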